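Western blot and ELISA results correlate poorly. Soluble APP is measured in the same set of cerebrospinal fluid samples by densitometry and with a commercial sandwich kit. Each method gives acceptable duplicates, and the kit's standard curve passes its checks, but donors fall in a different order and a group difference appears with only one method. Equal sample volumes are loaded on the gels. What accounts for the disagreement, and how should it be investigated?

The likeliest explanation is that the two methods measure different molecules. CSF contains sAPPα and sAPPβ, each with or without the KPI domain. A blot antibody may see all of them, and some, including 22C11, also recognise APLP2, whereas a kit may detect just one cleavage product. Compare the epitopes first, then reblot with an antibody matching the kit's specificity.

Next is nonlinearity or matrix interference, which good duplicates and standards don't exclude. Densitometry saturates easily, and albumin can distort migration and transfer. In the ELISA, binding partners or heterophilic antibodies can affect individual donors. Run three or four twofold dilutions of the most discordant samples in both assays, and check ELISA spike recovery, aiming for 80 to 120%. Include the kit standard on the blot, and try a heterophile blocker if dilution is not parallel.

Finally, check whether the group difference follows gel, plate, storage time, freeze-thaw history or blood contamination. Equal volume loading is appropriate for CSF, but randomise samples and include a pooled reference in every run. Compare donor spread with assay error as well, since a narrow range alone can scramble rankings.

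If disagreement persists, immunodeplete with the kit's capture antibody, where available, and blot the remainder, or use targeted mass spectrometry. Until then, treat the group difference as specific to that assay.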